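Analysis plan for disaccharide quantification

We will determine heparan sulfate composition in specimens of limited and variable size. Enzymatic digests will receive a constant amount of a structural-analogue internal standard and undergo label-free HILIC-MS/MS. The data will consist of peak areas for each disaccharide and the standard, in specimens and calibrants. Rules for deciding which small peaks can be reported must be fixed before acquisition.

The customary starting point would be to establish sensitivity with the labile trisulfated disaccharide and apply it across the panel. We will assess channels separately, because ΔUA,2S-GlcNAc,6S can cease to be measurable earlier, by a margin that is not established. Internal-standard background is the probable, though unconfirmed, cause.

Triplicate injections of solvent, working-level internal standard alone, and spiked and unspiked mixtures at 0.025 pmol per disaccharide will precede all concentrated calibrants. Both blanks will be repeated for each new lot.

Signal common to both blanks will prompt a search for carry-over or contamination. Signal restricted to the spiked blank will prompt tests of a reduced spike, another lot or alternative transitions, with precision reassessed. If blanks are clean, weakening on spiking will be investigated as suppression, and weakness without spiking as sulfate loss, adducts, adsorption or poor ionisation.

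Ordinary normalisation will apply where specimen and calibrant signals far exceed the spiked blank. Because subtraction leaves noise, channels with residual background will receive limits from replicate spiked blanks, and blank-level results will be reported as not detected.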